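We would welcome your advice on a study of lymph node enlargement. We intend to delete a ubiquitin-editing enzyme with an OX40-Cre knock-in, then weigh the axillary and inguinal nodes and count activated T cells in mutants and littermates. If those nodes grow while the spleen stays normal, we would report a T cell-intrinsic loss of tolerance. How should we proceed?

Check the skin those nodes drain. Your driver recombines a Rosa26 reporter in healthy epidermis and follicles, so keratinocytes may lose the enzyme too. With floxed IKK2, deletion outside T cells produces just the pattern you describe. Purify keratinocytes, T cells and B cells from healthy mutants and littermates, and quantify both allele forms, deleted and intact, by PCR. B cells provide the germline check that skin biopsies cannot. If keratinocytes are recombined, withhold the T cell claim and first try grafting mutant marrow into irradiated Cre-negative mice, with control and reciprocal transplants.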